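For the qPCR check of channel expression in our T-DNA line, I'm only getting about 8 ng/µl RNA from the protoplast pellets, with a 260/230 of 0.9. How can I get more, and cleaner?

You most likely have too few cells, and the low 260/230 largely follows from that, because at 8 ng/µl even a trace of guanidine dominates the reading. If you only need to confirm the knockout, extract 50 to 100 mg of leaf instead, which should give micrograms of RNA.

If it has to be protoplasts, I'd change these things:

1. Count the cells and pool about 500,000 to a million. Pellet at 100 g for two to three minutes, checking that the supernatant isn't still green.
2. Remove nearly all the liquid, since it dilutes the lysis buffer, then lyse immediately and vortex thoroughly.
3. On a column, add an extra ethanol-based wash and a two-minute dry spin in a fresh tube. Elute in 30 µl and pass the eluate through again.
4. With TRIzol, add 10 to 20 µg glycogen at precipitation and wash twice in 75% ethanol.

Your existing samples may well work, as 10 µl supplies about 80 ng for reverse transcription. Test a reference gene on neat and fivefold diluted cDNA. A shift of about 2.3 cycles argues against PCR inhibition, although a scarce channel transcript may still need more input.

Include DNase treatment, a no-RT control and wild type. Use primers spanning the insertion plus a downstream pair, because T-DNA lines often make partial transcripts.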